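A defect can stay invisible until a test calls on the part that is defective. Mice with a mutation in the stress-response protein eIF2α look healthy when given a normal transgene, yet die of protein-folding stress that other mice survive. The transgene probably supplies enough protein for development, but too little for an emergency.

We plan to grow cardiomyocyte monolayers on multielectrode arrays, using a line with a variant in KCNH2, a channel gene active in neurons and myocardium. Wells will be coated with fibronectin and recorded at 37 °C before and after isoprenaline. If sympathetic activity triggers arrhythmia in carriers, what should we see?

This plan also leaves a vulnerable component untested, which tends to give false reassurance. Quiet housing asks little of the mouse's stress response, and a bath agonist asks nothing of nerves. The wells may therefore beat evenly. Unlike the resting mice, they already receive a challenge, so it is the route that needs changing.

In engineered rings, KCNH2 variants can make sympathetic neurons hyperactive. Activating them causes propranolol-resistant irregularity, although isoprenaline makes beating more regular. For monolayers this remains a suspicion, to be checked as follows.

1. Couple variant sympathetic organoids to variant monolayers, alongside all-control cultures. Rings are given six weeks.
2. Confirm that nicotine accelerates innervated controls.
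3. Record a baseline, then add 100 nM atropine followed by 30 µM nicotine.
4. Compare interbeat variability over the first 30 seconds with baseline, controls and separate isoprenaline wells.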